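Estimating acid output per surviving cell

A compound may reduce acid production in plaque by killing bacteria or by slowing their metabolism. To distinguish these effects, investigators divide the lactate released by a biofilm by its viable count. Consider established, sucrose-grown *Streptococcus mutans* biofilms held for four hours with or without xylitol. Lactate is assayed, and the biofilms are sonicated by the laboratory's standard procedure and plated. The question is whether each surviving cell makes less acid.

The ratio depends on equally complete dispersal. Xylitol can quickly make biofilms resist sonication, seemingly through a surface lectin that bonds cells to existing matrix. A procedure developed on untreated material may then leave many cells per colony-forming unit, inflating apparent output per cell and hiding inhibition.

Before calculating, sonicate both kinds of biofilm for progressively longer periods. Under the microscope, determine what proportion of cell area lies in clusters of three or more. Adopt for all samples the briefest period that brings the more resistant group down to a similarly low proportion without reducing control viability.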